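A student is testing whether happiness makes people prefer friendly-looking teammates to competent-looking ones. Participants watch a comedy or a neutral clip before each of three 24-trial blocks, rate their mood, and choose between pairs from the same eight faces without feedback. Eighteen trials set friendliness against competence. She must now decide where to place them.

Where should the eighteen trials go? They all belong in the first block, whose group contrast should be her primary test.

Why not use six per block? Mood's effect on choices can shrink sharply despite fresh clips. She could lose a third to a half of it and need two to three times the participants.

Would consistently strong happiness ratings justify spreading them? No, because ratings can keep responding while behavior fades. The size of the decline is uncertain, so she should check group differences in pilot choices block by block.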